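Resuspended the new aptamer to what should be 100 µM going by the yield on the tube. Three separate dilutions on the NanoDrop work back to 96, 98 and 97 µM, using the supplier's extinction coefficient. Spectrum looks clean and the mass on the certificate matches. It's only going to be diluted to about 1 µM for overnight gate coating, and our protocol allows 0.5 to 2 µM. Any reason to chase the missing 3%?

No, go ahead and coat. A 3% difference is within the normal uncertainty of the supplier's yield, your pipetting and the NanoDrop, and your three readings agree well. A 1 in 100 dilution gives 0.97 µM, comfortably inside your protocol's range.

Label the stock as 97 µM and freeze it in small aliquots at −20 °C to avoid repeated thawing.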